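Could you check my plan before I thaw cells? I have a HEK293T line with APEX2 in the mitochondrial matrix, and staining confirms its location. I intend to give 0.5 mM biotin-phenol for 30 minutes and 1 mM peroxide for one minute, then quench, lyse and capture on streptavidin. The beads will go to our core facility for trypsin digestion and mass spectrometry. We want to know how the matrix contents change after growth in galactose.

Your conditions are suitable. The customary 0.5 mM dose becomes a handicap when the aim is to recover RNA, especially from few cells. For that purpose, 5 mM biotin-aniline improves yield while keeping labeling local. Your beads are going to trypsin digestion, so you are measuring proteins, which is exactly what 0.5 mM biotin-phenol was established for. Keep the probe, dose and one-minute pulse. Include a no-peroxide control for each medium, confirm labeling on a streptavidin blot, and submit the samples as planned.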